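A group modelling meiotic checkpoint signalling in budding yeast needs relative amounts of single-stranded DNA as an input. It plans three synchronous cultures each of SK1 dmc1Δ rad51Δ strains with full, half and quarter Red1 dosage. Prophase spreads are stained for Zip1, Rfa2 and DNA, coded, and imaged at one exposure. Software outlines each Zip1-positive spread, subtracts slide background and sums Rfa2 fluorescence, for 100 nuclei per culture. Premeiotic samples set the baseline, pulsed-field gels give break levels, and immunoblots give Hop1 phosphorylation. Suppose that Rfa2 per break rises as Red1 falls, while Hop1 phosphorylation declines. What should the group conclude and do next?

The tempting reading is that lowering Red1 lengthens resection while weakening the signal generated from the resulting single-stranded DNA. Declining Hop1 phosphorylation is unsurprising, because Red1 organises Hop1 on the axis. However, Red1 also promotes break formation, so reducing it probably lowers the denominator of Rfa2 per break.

The numerator deserves equal attention. What besides resected DNA could contribute Rfa2 to an outlined spread, and could it differ between strains? Any protein retained on the slide is counted, whether or not it lies on chromosomes, and dividing by breaks does nothing to remove it.

Only experiment supplies the next finding, and the evidence for it is limited. Large RPA clumps, which do not depend on resection, appear in DNA-poor parts of the spread, and more nuclei have them as Red1 dosage drops. Their share of the fluorescence is uncertain, but they push in the direction of the supposed trend. Resection might really be longer, yet these totals cannot show it.

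For now, the group should accept the fall in Hop1 phosphorylation and withhold the intensities from the model. It should reanalyse the coded images with a chromatin mask that leaves DNA-poor holes unfilled, recording clumps separately. It should also stain resection-defective rad50S versions of each strain, and use the corrected signal only if those controls fall close to baseline.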